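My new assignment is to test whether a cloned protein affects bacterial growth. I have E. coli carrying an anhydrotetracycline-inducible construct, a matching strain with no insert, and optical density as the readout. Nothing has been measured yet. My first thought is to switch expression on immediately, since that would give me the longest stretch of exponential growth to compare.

That longer window could cost me my baseline. Immediate induction can hamper the no-insert strain, even where plasmid-free cells are untroubled, and genuine inhibition could vanish in the comparison. Instead, I'll let triplicate cultures reach OD600 0.5 and give paired halves 0.2 µg/mL inducer or solvent. Arrest should still show. My score will be induced minus uninduced doublings, each calculated as log2(OD after two hours / OD at dosing). I'm looking for the construct to score below the control. Since 0.5 is only a starting point, I'll check that dosing leaves the control's curve unchanged.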